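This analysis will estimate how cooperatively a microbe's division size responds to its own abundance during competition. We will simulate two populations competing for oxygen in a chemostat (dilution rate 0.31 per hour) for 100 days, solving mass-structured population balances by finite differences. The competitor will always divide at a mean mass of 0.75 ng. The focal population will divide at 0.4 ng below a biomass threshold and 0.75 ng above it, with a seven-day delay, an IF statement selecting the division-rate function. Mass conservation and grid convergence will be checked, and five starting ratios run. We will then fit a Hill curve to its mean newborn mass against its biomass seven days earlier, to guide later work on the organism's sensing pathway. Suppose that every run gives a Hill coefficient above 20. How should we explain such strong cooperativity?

Consider what a simulated focal cell experiences. It takes up oxygen and grows, and at each time step an IF statement checks the population's biomass seven days earlier. On one side of the threshold the cell is assigned division near 0.4 ng, and on the other, near 0.75 ng. It has no receptor, binding sites or signalling intermediates. Its daughters are consequently born at about 0.2 or 0.375 ng.

When the rule flips, cells either divide early or grow on to the larger size. At a dilution rate of 0.31 per hour, a generation takes roughly 2.2 hours, so newborn mass adjusts within hours, very quickly compared with the seven-day delay. Plotting newborn mass against biomass seven days earlier therefore lines up the output with the very variable that operates the switch. The plot redraws the programmed step, slightly blurred by the adjustment period. A step is the limit of a Hill curve as its coefficient approaches infinity, and a coefficient of 20 already compresses the 10% to 90% response into a biomass range of about 1.25-fold.

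The abrupt, delayed switch might also create or distort population oscillations. That matters for interpreting the dynamics, but here it mainly changes which biomasses are sampled and how often the threshold is crossed. The underlying response remains a step. Mass conservation, grid convergence and agreement across starting ratios only show that this rule was solved consistently.

The high coefficient is thus explained by the IF statement and provides no evidence of cooperativity in the organism. Its finite value reflects transition blurring, sampling and fitting limits, and it should not guide a search for cooperative sensing machinery. Estimating real cooperativity requires measuring division size in the organism across controlled abundances, with oxygen and growth rate accounted for, and then fitting a model whose steepness is free to vary.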